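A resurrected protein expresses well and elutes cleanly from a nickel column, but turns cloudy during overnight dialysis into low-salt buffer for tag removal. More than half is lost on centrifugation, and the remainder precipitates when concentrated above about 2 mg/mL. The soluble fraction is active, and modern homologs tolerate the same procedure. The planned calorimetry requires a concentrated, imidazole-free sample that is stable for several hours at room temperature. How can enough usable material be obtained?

Keep the salt high throughout, since low ionic strength is the likeliest cause. Ancestors can differ from modern homologs in surface charge, so also calculate the pI with and without the tag.

Desalt immediately after elution into 25 mM HEPES, 300 to 500 mM NaCl, 5% glycerol and 0.5 mM TCEP, at pH 7.5 or another pH at least one unit from the pI. Cleave at about 1 mg/mL. TEV protease works in this salt, though you may need more. Finish with size exclusion and concentrate in short spins, mixing between them.

Before scaling up, leave small aliquots overnight, then spin them and measure soluble protein:

- Compare 50, 150, 300 and 500 mM NaCl at three pH values to test the charge explanation.
- Add 1 mM EDTA, unless the protein needs metal. Rescue implicates leached nickel.
- Omit the protease. If only cleaved protein precipitates, keep the tag, which calorimetry usually tolerates.

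Test the best condition at your target concentration for an afternoon at room temperature. If it fails, try 50 mM each of arginine and glutamate, or an uncleaved MBP fusion with an MBP control.

You may already be concentrated enough. ITC typically needs 10 to 50 micromolar in the cell, or 0.4 to 2 mg/mL for a 40 kDa protein, and DSC needs about 0.5 to 1 mg/mL. Save the final buffer for the ligand and reference.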